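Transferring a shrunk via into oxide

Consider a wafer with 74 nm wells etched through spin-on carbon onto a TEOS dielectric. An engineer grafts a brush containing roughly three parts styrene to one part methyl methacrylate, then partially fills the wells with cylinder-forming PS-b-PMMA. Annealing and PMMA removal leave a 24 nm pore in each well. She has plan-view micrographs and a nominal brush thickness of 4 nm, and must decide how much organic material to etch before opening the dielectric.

Plan-view images record where the PMMA cylinder met the top surface. Where it ended below depends on the walls and floor, which can differ despite sharing a brush. Carbon may become PS-wetting while TEOS stays PMMA-wetting. The floor then acquires a separate PMMA coating, whose attached PS blocks plug the space under the cylinder. The residue can be roughly ten times the brush thickness.

Begin by testing each material, bare and brushed, with an annealed lamellar PS-b-PMMA film 1.25 times as thick as its period. Provided PS occupies the free surface, islands indicate PS wetting and holes indicate PMMA wetting. Bare oxide supplies a PMMA-wetting reference, which matters in hot anneals. Expect a plug when the walls prefer PS and the floor prefers PMMA.

Thickness data are limited, so measure each process by cross-sectional TEM after PMMA removal. Apply directional oxygen plasma for t = d/r plus overetch, where d is residue thickness and r is the in-hole rate, ensuring that sufficient mask remains. Finally, etch the oxide, strip, and verify opening and diameter.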